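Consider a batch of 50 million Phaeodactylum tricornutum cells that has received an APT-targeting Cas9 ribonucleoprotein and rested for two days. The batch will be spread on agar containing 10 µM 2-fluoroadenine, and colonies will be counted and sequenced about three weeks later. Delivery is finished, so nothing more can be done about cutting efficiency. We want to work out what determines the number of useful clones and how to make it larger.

If N cells are plated, a fraction f lacks both functional alleles, and each knockout forms a colony with probability s, we expect Nfs true clones. With N and f fixed, only s can improve.

Pathway logic suggests that adenine cannot help, since knockouts lack its salvage enzyme, and it injures wild-type cells. In practice it raises s substantially while selection holds. Hence, add 5 µg/ml adenine to the drug agar.

That step is empirical and thinly documented. Check it by splitting one batch across both recipes and comparing colonies × confirmed edited fraction ÷ cells plated.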